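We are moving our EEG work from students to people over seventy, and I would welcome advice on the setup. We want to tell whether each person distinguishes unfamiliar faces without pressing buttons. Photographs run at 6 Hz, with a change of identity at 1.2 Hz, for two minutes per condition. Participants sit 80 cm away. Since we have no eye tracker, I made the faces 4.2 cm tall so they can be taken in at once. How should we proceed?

The brain's response to a change of identity falls steeply when faces are small, perhaps because a brief glance yields too little detail. Yours subtend 3°. At that size, even young adults would pass at all five standard fixation positions only about one time in seven, and looking at the center is no safeguard. You could blame aging for a display problem, with no assurance that gaze had stopped mattering.

Make the photographs about 9.4 cm tall, giving 6.7°, where detection flattens out in young adults. Try each eye, the nose, the mouth and just below the nasion. If fatigue permits only one, the last is a reasonable, if unproven, compromise.

Choose identity harmonics from the group spectrum, omitting multiples of 6 Hz, then sum their segments and pool occipitotemporal electrodes. Estimate noise from about 20 flanking bins, excluding the adjacent and two most extreme. Accept a response when (peak − noise mean)/noise SD exceeds 1.64, and retest failures at other positions.

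Older viewers may need larger faces or longer recordings, so pilot both.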